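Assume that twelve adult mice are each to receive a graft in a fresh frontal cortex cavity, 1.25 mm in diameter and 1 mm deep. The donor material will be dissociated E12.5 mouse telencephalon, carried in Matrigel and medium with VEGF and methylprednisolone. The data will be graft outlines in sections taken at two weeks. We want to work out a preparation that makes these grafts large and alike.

Each outline results from a chain of events. A volume of suspension enters the cavity, neighboring tissue absorbs some fluid, the remainder gels, and surviving cells grow. Repeatable outlines require control of each stage.

1. Fix the volume. A cylinder holds πr²h, so this cavity takes π × 0.625² × 1 = 1.23 µL.

2. Fix the dose. At about 500,000 cells/µL, the initial fill contains roughly 600,000 cells.

3. Choose the ratio, which is the central decision. Equal doses do not guarantee equal grafts, because gaps can remain against the host. Reasoning from firmness would favor more Matrigel, yet Matrigel:medium ratios of 1:2 and 1:3 often leave such gaps and give less consistent sizes than 1:4. Grafts are also smaller at both 1:3 and 1:5 than at 1:4. Hence prepare cold carrier at 1:4, for example 20 µL Matrigel plus 80 µL medium, and use enough to bring the cells to the target density. A softer gel may let cells spread, or a less viscous one may deliver more evenly, but neither cause has been established.

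4. Fill after bleeding stops, and replace absorbed fluid with about 0.5 µL more suspension.

5. Wait 10–30 minutes before sealing, judging the set in the cavity itself. This timing, the top-off and the density are workable values, not proven optima. If a low-protein lot stays liquid despite enough time, warmth and bleeding control, increase the Matrigel.

6. Verify the choice, since laboratories obtain different results. Assign six mice to 1:4 and six to your normal mix, holding lot, density, volume and handling constant. Score area, gaps and variability blind. If both groups have gaps, review bleeding, top-off and delivery temperature.

7. Assess vessels separately against the opposite hemisphere. Even with good fill at 1:4, expect about half the normal density at four weeks.

Make 1:4 the standard for later cohorts unless your normal mix matches or outperforms it.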